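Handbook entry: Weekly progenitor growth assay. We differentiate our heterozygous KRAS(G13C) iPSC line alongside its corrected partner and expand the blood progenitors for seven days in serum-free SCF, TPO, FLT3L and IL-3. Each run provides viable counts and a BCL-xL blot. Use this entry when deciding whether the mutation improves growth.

These counts arise from genotype and cytokines together. Mutants survive and cycle better than wild type in SCF plus FLT3L, but yield fewer cells with IL-3.

1. Plate equal sorted numbers, because mutants produce progenitors less efficiently.
2. Run SCF plus FLT3L with and without IL-3 beside our cocktail, since one medium hides the reversal.
3. Divide mutant by wild-type viable counts to see whether IL-3 pushes the ratio below one.
4. Measure death directly, because raised BCL-xL describes only survivors.
5. Confirm the direction in independent differentiations, as other labs' results are mixed.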